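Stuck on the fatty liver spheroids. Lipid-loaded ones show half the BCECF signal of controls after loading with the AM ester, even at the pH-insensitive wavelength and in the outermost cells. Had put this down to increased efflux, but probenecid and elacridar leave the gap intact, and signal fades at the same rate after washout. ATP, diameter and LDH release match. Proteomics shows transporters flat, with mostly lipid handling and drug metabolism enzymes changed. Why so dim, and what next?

My best bet is that the lipid-loaded cells cleave less of the AM ester. BCECF only becomes fluorescent and trapped after hydrolysis, and hepatocyte carboxylesterases can fall with steatosis. CES1 and CES2 would be filed under lipid handling or drug metabolism in your proteomics, so look them up first, along with AADAC. Your inhibitor and washout results argue against efflux, and the other checks make pH, penetration and cell death unlikely.

The next candidate is the lipid itself. Droplets can soak up the hydrophobic ester before it is cleaved, and they displace cytosol, so a whole-cell average looks dim even when the cytosolic concentration is normal. They also scatter light, though that should matter less in the outermost cells. Finally, leftover albumin or serum can bind or cleave the ester, so wash both groups well and load in protein-free buffer.

The quickest discriminating experiment is to lyse unstained spheroids without serine protease inhibitors, spin and remove the fat layer while keeping the microsomes, and add 1 to 5 µM BCECF-AM to equal amounts of protein. Follow the initial rate at 37 C with 440 nm excitation and 535 nm emission. Include a no-lysate blank, a 100 µM BNPP condition to inhibit carboxylesterases, and a BCECF free acid spike to check for quenching.

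Slower hydrolysis in the fatty lysates, with the gap shrinking under BNPP, would support the esterase explanation. If rates match, take confocal sections with a far-red lipid stain and measure droplet-free cytosol. Normal brightness there points to displacement, while dim cytosol suggests sequestration. If the gap disappears when you lyse dye-loaded spheroids and read them on a plate, it was optical.

If you're after pH, the 490/440 ratio remains usable with a separate nigericin calibration for each group, and longer loading should improve the signal. For transport, normalize to each group's starting signal. Lower esterase activity would be worth following up, since it could also alter ester prodrug activation.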